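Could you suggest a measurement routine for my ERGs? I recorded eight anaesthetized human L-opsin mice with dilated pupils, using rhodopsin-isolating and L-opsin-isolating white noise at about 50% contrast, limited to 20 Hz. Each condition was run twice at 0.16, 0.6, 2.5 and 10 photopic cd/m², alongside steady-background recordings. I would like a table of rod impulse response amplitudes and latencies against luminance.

Settle polarity before measuring anything. Your 2.5 and 10 cd/m² rhodopsin traces may mirror the cone response at almost its full amplitude, and a trough search would return believable but false rod values.

1. Compare every trace with the noise, the 0.16 cd/m² rod trace and the sign-reversed L-opsin trace from the same level.
2. Tabulate amplitudes and latencies only where the rod shape persists.
3. Present mirrored traces separately, as recorded.

Other groups' findings vary, so confirm the pattern in both repeats, especially at 2.5 cd/m², where reproducibility can be poor.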